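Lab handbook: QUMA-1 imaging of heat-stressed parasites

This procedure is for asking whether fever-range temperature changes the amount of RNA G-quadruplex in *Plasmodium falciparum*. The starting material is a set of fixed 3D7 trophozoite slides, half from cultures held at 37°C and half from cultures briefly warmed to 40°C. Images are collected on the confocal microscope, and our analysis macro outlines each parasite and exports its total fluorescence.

The customary readout, total intensity per parasite, exaggerates the RNA contribution. Although QUMA-1 is RNA-selective in human cells, much of its signal in fixed *P. falciparum* appears to come from nuclear DNA. Evidence is sparse, so check each condition yourself.

1. Match parasite stages, because maturation adds DNA and heat can shift development.
2. Incubate permeabilised sister slides for one hour at 37°C in DNase (about 0.12 U/µl), RNases A and T1, both, or buffer. This is the essential step, because it reveals the signal's source.
3. Apply 1 µM QUMA-1 and DAPI, reserving an unstained slide for background. DAPI locates nuclei and shows whether DNase worked.
4. Measure nucleus and cytoplasm separately where possible, since bright nuclei can mask cytoplasmic changes.
5. Calculate (buffer − digested)/(buffer − unstained) to estimate the fraction each enzyme removes. Anything surviving both suggests nonspecific binding or unfinished digestion.
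6. Compare temperatures using only RNase-sensitive, DNase-resistant signal, because it alone qualifies as candidate RNA quadruplexes. If the digests were skipped, make no claim about their abundance.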